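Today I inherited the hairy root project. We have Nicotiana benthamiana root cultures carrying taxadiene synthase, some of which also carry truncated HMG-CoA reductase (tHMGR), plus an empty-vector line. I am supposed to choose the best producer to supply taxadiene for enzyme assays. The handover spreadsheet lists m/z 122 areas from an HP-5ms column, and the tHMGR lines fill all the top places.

I cannot rank these yet, because I have no roots carrying tHMGR alone. In this species HMGR, and tHMGR most strongly, raises a native compound sharing taxadiene's ions at 272, 257, 122 and 107. It runs roughly 0.1 minute earlier on this column, so the spreadsheet could be rewarding lines that make no extra taxadiene. The empty-vector line would miss that. I do not know how much roots accumulate, so I need to measure it.

I will generate tHMGR-only roots from wild-type plants. Meanwhile, I will scan the existing extracts from m/z 30 to 300 and overlay 218, 203, 175 and 147 on the 122 trace. If those ions crest early, I probably have two compounds. The control roots and a taxadiene reference will provide comparison spectra.

Then I will adjust the separation until a blend of synthase-only and tHMGR-only extracts resolves, and rank only the synthase-dependent peak with taxadiene's full spectrum. Failing that, I will mark those yields undetermined. I will not subtract the control, since the synthase could change the background.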